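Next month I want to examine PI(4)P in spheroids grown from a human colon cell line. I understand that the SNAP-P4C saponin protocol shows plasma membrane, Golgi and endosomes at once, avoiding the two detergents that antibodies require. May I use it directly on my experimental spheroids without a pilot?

Staining arises where probe reaches preserved lipid, so a dark compartment may still contain PI(4)P. The probe does stain spheroids, but detection of all three pools is established in HeLa cells.

Take spare spheroids through the complete recipe, including 37°C fixative and ice-cold staining with 0.5% saponin and 500 nM probe. Look for each pool, including a Golgi marker. Against vehicle, confirm that GSK-A1 reduces plasma membrane signal and PI4KIIIβ-IN-10 reduces Golgi signal, each given separately at 100 nM for 30 minutes before fixation. Run this pilot before committing your experimental samples.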